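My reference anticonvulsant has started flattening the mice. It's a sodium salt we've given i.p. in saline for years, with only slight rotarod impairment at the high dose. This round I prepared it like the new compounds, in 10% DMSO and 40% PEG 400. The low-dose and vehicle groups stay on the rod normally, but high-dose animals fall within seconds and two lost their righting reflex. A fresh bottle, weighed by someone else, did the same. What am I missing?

My best bet is that the vehicle is potentiating the drug. DMSO and PEG 400 at those levels aren't inert, and they can add to CNS depression or alter absorption and clearance. Your high dose was already slightly impairing, so a modest push could flatten the mice while the vehicle and low-dose groups look normal. The fresh bottle makes bad material or misweighing unlikely.

The other candidate is an error shared by both preparations. If you borrowed the new compounds' worksheet, check the salt correction and injection volume, since a solution made for 5 mL/kg but given at 10 doubles the dose. Also check that it is fully dissolved, because a suspension doses unevenly.

Pause that dose in the mixed vehicle, keep affected mice warm and tell your vet. If the arithmetic holds, compare an intermediate dose in saline and in the mixture, alongside both vehicles alone, testing rotarod and body temperature at 15, 30, 60 and 120 minutes. Greater impairment in the mixture implicates the formulation. If saline dosing is also worse than usual, assay the solution and check for changes in strain, age or supplier.

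I'd return the reference to saline with its own control group, since sharing a vehicle doesn't cancel an effect that varies with drug and dose. If vehicles must match, reduce the cosolvents or try cyclodextrin, then redo the dose response. This vehicle could also be altering your new compounds' protection and toxicity, so if the reference behaves differently in the two, rank compounds only within a vehicle.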